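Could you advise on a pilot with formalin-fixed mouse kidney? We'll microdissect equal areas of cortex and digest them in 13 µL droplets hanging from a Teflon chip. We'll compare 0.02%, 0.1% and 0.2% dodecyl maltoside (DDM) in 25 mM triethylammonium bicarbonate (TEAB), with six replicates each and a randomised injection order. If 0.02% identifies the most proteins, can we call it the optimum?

Instrument drift is the usual objection, but randomised injections should keep it from systematically favouring one dose. My concern is that every condition contains the ingredient being optimised. Such a series assumes that some is better than none, and when the lowest dose wins, it cannot distinguish the most helpful amount from the least harmful.

DDM is meant to limit adsorption, of which there is probably little on a small Teflon contact area. For fixed tumour tissue in hanging droplets, identifications can peak at zero DDM, with even 0.02% lowering the total. The reason is unknown. If kidney follows that pattern, your apparent optimum would cost you proteins throughout the project.

You could therefore claim only that 0.02% is the best of those three. Findings vary between labs, and your tissue needs its own test, so add six matched samples in 13 µL of 25 mM TEAB alone. Search each condition separately, then compare protein and peptide counts, coefficients of variation and missed cleavages. Treat plain buffer as the default, and adopt DDM only if it beats that.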